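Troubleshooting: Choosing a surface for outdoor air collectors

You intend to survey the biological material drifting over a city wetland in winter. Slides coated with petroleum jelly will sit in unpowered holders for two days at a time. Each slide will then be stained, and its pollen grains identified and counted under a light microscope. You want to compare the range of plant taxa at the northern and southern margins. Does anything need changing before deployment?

The slides are suitable as they are. Collector choice becomes a concern when the goal is a wildlife list from airborne vertebrate DNA. In that work, small paraffin gauzes extracted with Zymo Quick-DNA give roughly half the taxa of larger, differently mounted dry cotton extracted with DNeasy Blood & Tissue. Interference with extraction or PCR is one unconfirmed explanation, and a difference in capture is another.

Your grains will be identified by their appearance. Nothing is extracted or amplified, and greased slides are a standard way to hold pollen where it can be seen.

Spread a thin, even film on each slide. Set the holders at the same height at both margins, shelter them from rain, and expose them over the same two days. Bring the slides back in a closed box with an unexposed slide as a blank. Stain them as usual, scan the same area on each, and record the counts by pollen type. Go ahead with the petroleum jelly.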